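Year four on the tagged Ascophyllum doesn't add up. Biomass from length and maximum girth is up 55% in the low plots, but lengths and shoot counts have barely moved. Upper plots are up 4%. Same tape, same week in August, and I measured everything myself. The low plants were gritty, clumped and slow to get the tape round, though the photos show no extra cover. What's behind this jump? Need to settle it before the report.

My best bet is that young mussels have settled inside the low plants, binding shoots and trapping grit with their threads. If your equation squares girth, about 25% extra explains the whole jump. Sand held by filamentous epiphytes is next likeliest. Real growth is doubtful with length, shoots and cover unchanged.

Next low tide, gently look inside a few plants at tape height for tiny shells and threads. Where permitted, measure, clean, remeasure and weigh about ten similarly clumped plants outside the plots. Loose sand rinses out, whereas mussels cling. Avoid stripping tagged plants, as shoots may tear.

Report the low plot biomass as probably inflated by fouling. Correct it only if the cleaned plants show a consistent bias, and otherwise rely on lengths and shoot counts.

If it's mussels, switch all plots to girth 2 to 3 cm above the holdfast, which leaves the tangle intact. You'll need a new calibration, and the fit will be looser. Take both girths on clean plants to link the series.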